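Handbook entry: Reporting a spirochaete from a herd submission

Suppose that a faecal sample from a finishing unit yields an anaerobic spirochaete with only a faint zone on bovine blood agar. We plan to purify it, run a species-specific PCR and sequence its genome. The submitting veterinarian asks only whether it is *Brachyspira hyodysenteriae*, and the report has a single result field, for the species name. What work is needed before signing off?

1. Confirm what the report will claim. A faint zone calls for more work when an isolate is to be classed by haemolytic strength. *B. hyodysenteriae* can look weak on agar and in supernatant at OD600 0.25, yet equal the strong reference B78T at OD600 0.55, so that classification needs the denser harvest. This request is for the species alone, which would be the same whatever a denser culture showed.
2. Subculture to purity. Pigs can carry several *Brachyspira* species together, and a mixture would confuse the sequence analysis.
3. Run the PCR with positive and no-template controls. The zone cannot answer the veterinarian's question, because *B. hyodysenteriae* includes weakly haemolytic isolates.
4. Compare the genome with those of the *Brachyspira* type strains. This confirms the PCR with evidence that is also independent of haemolysis.
5. When the two results agree, the identification is complete. Enter the species name and release the report without setting up any supernatant assay.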